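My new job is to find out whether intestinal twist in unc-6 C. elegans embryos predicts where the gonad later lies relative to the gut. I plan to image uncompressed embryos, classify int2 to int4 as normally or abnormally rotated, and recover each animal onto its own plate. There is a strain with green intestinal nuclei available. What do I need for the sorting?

Everything depends on getting the embryonic classes right, and nuclei could mislead me. An unc-6 ring can rotate defectively and still have dorsal and ventral nuclei. I have no rate for that, but it could fill my "normal" group with abnormal animals and obscure a relationship with the gonad.

I need a membrane reporter. I'll score cell boundaries against the dorsal and ventral midlines in transverse confocal projections, matching stages at 393–441 minutes and allowing for movement from about 409. With mCherry, I get one brightly illuminated stack each, so I'll check that imaged controls grow up normally. Most wild types should show all three rings rotated.

Hardly any mutants will, so a simple normal-versus-abnormal split won't be useful. Around a third should complete int2 rotation, mostly counterclockwise from the front instead of clockwise. To catch that, I'll first follow left and right cells in dim movies starting before rotation.

I'll cross in the reporter, then relate gonad placement to each ring's extent and direction as separate variables.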